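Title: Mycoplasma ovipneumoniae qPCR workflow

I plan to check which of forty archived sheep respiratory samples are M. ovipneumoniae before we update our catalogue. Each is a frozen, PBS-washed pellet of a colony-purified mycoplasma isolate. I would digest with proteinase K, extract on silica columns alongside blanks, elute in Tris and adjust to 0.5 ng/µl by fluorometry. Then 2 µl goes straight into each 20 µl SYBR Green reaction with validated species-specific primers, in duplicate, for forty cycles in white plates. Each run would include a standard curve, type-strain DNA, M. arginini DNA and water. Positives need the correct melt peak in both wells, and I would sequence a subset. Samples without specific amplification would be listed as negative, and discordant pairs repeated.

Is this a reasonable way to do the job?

A wrong catalogue entry would most plausibly be a true M. ovipneumoniae isolate that stayed flat while the type strain amplified beautifully. Since that control sits in another well, we should ask what could go wrong within an individual sample.

Inhibition is the obvious candidate, because there is no internal amplification control. That would matter with mucus, blood or lung tissue, but these are washed pellets of purified isolates. Washing removes most medium, silica columns remove most remaining inhibitors, and the Tris eluate makes up only a tenth of the reaction. There is little here to cause complete failure.

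Could we be adding too little mycoplasma DNA? These organisms have no cell wall and lyse readily, and fluorometry would reveal a failed extraction. Each well receives 1 ng, which for a genome of about one megabase is roughly a million copies. Even if residual DNA from the medium made up ninety-nine percent of the reading, we would still have roughly ten thousand. That margin also covers partial inhibition and moderate fragmentation during storage.

Strain variation at a primer site could escape a type-strain control, but the primers are validated, and with so much template most mismatches would delay amplification without abolishing it. A negative entry also claims only that the isolate is not this species, so we do not need to identify it further.

For false positives, colony purification makes mixtures less likely, M. arginini tests a likely companion species, and melt peaks and sequencing check product identity. Blanks and water monitor general contamination. Sporadic carryover could miss those wells, but it would amplify many cycles later than a true isolate and stand out against the standard curve.

I would go ahead as planned. With purified cultures and a measured, generous DNA input, I am confident that the risk of misclassification is low and that extra controls would be unlikely to change the catalogue.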